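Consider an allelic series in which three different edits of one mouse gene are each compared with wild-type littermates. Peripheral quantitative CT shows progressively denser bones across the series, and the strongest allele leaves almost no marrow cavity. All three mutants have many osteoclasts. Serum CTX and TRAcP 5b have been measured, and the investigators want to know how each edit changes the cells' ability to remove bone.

Let N be the number of osteoclasts and r the resorption per cell. In a simplified model with equal clearance, serum CTX is proportional to N × r. Expressing everything relative to wild type gives:

CTX = N × r

Falling r leaves more bone surface, which can carry more cells, so N rises. This probably helps explain why CTX can be two- to threefold high when r is very small, although elevated parathyroid hormone may contribute.

Now let s be TRAP secretion per cell:

TRAcP 5b = N × s, so CTX / TRAcP 5b = r / s

This recovers r only if s is unchanged. A trafficking defect can lower both, so the quotient is merely supporting evidence. We must instead count cells and observe their resorption, for every allele.

1. Obtain precursors. Where microCT confirms filled marrow, use spleen for mutants and littermates alike. Sample about six per genotype before severe mutants die, which can happen by three to four weeks.
2. Standardize conditions. Culture one million splenocytes per well in mineral-coated 24-well plates for seven days with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding on alternate days.
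3. Capture collagen digestion through longer bone-slice cultures with medium CTX measurements.
4. Count multinucleated TRAP-positive cells, n, in parallel wells. Measure resorbed area, A, after stripping with 10% bleach.
5. Calculate A/n for each mouse, then R = mutant mean / wild-type mean, with its confidence interval.
6. Compare this interval with a margin fixed earlier from wild-type variability. An interval below it establishes defective resorption, one above it on bone establishes intrinsic function, and one crossing it requires more animals.

The argument assumes that osteoclasts form, and a very small n indicates a differentiation problem. Culture also removes the animal's environment, so a normal R cannot exclude defects imposed there. Formation appears nowhere in R and needs its own evidence, such as calcein labeling.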